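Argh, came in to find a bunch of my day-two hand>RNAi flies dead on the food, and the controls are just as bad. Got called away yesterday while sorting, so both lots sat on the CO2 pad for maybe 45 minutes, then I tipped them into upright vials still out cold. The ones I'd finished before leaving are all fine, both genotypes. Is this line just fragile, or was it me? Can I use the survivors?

It was almost certainly the handling, since both genotypes died and the ones you finished earlier are fine. Forty-five minutes of dry CO2 dehydrates young flies, and unconscious flies stick to food.

Leave the survivors out of lifespan, heart and behavior experiments, because the stress can linger and you've selected the hardiest. They're fine for breeding. Use the earlier batch and top up with fresh collections of both genotypes.

For next time:

- Sort small batches, keeping each under about five minutes on the pad.
- Lay vials on their sides until everyone is walking.
- Allow at least 24 hours of recovery before assays, or 48 for behavior.
- If you're called away, tip the flies into an empty vial and plug it first.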